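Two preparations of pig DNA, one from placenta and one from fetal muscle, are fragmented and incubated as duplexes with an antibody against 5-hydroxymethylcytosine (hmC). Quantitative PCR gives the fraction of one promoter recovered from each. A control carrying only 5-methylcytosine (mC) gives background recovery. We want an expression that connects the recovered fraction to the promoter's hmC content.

Most people would write recovery = k × hmC content. However, each hmC faces C, mC or hmC. For fragments with one hydroxymethylated CpG, background-subtracted recovery is

R = a·f(hmC/C) + b·f(hmC/mC) + c·f(hmC/hmC),

where f denotes fragment fractions and a, b and c are capture efficiencies. Proportionality requires a = b, which the mC-only control never tests. Yet a can stay near zero despite abundant antibody, while b and c are substantial.

Evidence covers only one polyclonal, so titrate yours against matched hmC/C and hmC/mC duplexes. If they differ, denature before immunoprecipitating to remove the partner.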